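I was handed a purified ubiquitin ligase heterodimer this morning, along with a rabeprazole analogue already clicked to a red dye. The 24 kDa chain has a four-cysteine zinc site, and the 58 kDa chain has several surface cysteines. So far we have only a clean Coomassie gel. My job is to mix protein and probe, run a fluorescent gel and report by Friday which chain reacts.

I need the dye to stay where it first lands. It attaches through a disulfide, so surface thiols, or ligands freed as zinc leaves, could release it or pass it to the larger chain. Quenching afterwards would be too late. I'll have N-ethylmaleimide (NEM) there from the start, since it caps free thiols while zinc-bound cysteines mostly escape and still take the probe.

I'll dilute to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductant or chelator. Then 10 µL gets 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Leaving the NEM in, I'll add 10 µL of 3 µM probe, wait just 2.5 minutes and go straight into non-reducing sample buffer.

Support for this is only qualitative, and my zinc site might alkylate easily. I'll therefore compare 0, 1, 10 and 50 mM NEM and keep the lowest giving a sharp, selective band. A sample reduced after labelling will be my negative control.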